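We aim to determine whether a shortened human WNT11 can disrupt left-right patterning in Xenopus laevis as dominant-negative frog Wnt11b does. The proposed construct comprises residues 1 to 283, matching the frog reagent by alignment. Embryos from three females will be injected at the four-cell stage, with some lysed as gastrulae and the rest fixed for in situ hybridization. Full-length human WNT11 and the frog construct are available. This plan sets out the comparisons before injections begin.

**1. Candidates.** The primary comparison will be between endpoints. We will make stops after residues 283 and 271 together, adding 265 and 277 as exploratory neighbors. None will carry extra terminal residues. We favor 271, which should reach roughly wild-type abundance, whereas 283 tends to accumulate poorly despite retaining the conserved cysteine. The equivalent shortening weakens frog Wnt11b, so the frog design cannot select the human endpoint.

**2. Groups.** Each clutch will be split among the candidates, both reference constructs and uninjected controls. All injections will be dorsal and use the same mRNA dose.

**3. Protein.** Using an epitope common to the human constructs, we will calculate:

Relative abundance = (candidate band / its loading control) / (full-length band / its loading control).

We will treat this as semi-quantitative and draw no conclusion about turnover or secretion.

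**4. Primary outcome.** We will tabulate left, right, bilateral and absent pitx2c by clutch. The inhibition score will be the absent fraction minus that of control siblings. A mainly bilateral shift will indicate excess active ligand. Gastrulation failure and reduced β-catenin reporter output will not count as evidence, as full-length ligand causes them too.

**5. Decision.** The well-expressed construct with the most consistent rise in absent pitx2c will go forward.

**6. Confirmation.** We will deliver it as plasmid to help keep the left-right organizer intact and test for reduced nodal1. Even 271 may fall short of the frog reagent here. Coinjection of wild-type ligand will test rescue.

**7. Numbers.** Each construct's pilot and control rates will enter a two-proportion power calculation, with allowance for losses and clutch variation. We expect 283 to require more embryos, but no dependable potency ratio exists.

**8. Interpretation.** Few endpoints have been characterized, so 271 is not a proven optimum. We will describe the winner as the best of those tested.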